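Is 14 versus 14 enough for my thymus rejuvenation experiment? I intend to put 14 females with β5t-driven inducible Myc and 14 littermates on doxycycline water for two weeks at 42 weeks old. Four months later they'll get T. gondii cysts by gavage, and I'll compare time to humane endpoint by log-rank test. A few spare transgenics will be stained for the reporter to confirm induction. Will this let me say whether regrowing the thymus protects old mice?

Not as designed. Expect only four or five of your 14 transgenics to regrow. The rest will have thymic cell numbers like aged controls, and your staining won't warn you, because responders and nonresponders label similarly. Mice with enlarged thymi survive the acute infection that kills the others, so your transgenic curve would mostly follow the control curve, with a small tail. That estimates the average effect of induction and understates the benefit in mice that regrow.

I'd rebuild it this way.

1. Pilot the schedule in uninfected transgenics and doxycycline-treated littermates. Image the upper thymus by ultrasound at 40 MHz and a depth of 6–8 mm, then harvest for cell counts and epithelial reporter staining. Labeling should be around 60%. If the small thymi are far below that, fix induction first.

2. Match volumes to counts. Treat more than 1.5 times mean aged-control cellularity as enlarged. You can start from 100 million cells and 10 mm³, but derive your own cutoffs and check how often the scan gets a mouse wrong.

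3. For 14 responders, induce at least 42 transgenics, and adjust to your pilot. The rough one-third rate comes from 2 mg/ml doxycycline with 5% (w/v) sucrose for two weeks at 9–12 months, with experiments 3–6 months later, and your colony may differ.

4. Scan and classify everyone before gavage. You can't recover this information at necropsy, as the parasite shrinks the thymus within days.

5. Draw separate curves for enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls, which you'll need to add.

Phrase your claim as an association between regrowth and surviving the acute phase. Responders still become moribund later, and whatever determines regrowth could itself affect survival. Start the pilot now, and expand your breeding to supply at least 42 transgenics.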